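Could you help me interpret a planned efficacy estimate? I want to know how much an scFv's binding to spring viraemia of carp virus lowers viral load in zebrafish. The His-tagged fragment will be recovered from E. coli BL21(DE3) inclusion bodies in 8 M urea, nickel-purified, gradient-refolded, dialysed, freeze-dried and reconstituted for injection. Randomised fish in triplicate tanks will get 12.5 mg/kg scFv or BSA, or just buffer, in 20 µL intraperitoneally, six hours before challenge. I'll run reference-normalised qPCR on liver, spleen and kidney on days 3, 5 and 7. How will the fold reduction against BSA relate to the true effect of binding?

Let's start with what goes into the fish. At roughly 0.4 g per adult, we inject about 5 µg of protein. Buffer covers the needle and fluid volume, and BSA covers foreign protein, but neither has been through E. coli.

So could bacterial carryover protect the fish? Nickel resin doesn't reliably remove endotoxin, dialysis retains it, and six hours is enough for innate priming. If we allow a rough 1,000 to 10,000 endotoxin units per milligram, each fish gets about 0.5 to 5 ng. That could matter in a mouse, but zebrafish lack the sensitive mammalian TLR4 response to LPS, and deliberate stimulation generally takes micrograms. We would need contamination approaching the mass of the scFv itself. Fish can also sense peptidoglycan and bacterial nucleic acids, but these should be minor after denaturing purification, making strong antiviral protection through day 7 unlikely.

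Next we have urea, imidazole and nickel. Freeze-drying retains whatever dialysis leaves, but three hundredfold exchanges would take 8 M urea to roughly 8 µM and similarly deplete the other free solutes. The His tag has no expected antiviral action.

Finally, urea can carbamylate the fragment, while refolding and drying can misfold or aggregate it. If half were inactive, we would really be testing about 6 mg/kg. That would understate the potency of perfectly folded scFv, but still measure what the injected binders achieve. We can confirm solubility and binding after reconstitution.

We should therefore expect the fold reduction against BSA to be a reasonable estimate of the binding-dependent effect at this dose and timing, with any inflation from contaminants probably small. An identically prepared nonbinding scFv would confirm that attribution directly, and would matter most if the reduction were marginal or the preparation visibly impure.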